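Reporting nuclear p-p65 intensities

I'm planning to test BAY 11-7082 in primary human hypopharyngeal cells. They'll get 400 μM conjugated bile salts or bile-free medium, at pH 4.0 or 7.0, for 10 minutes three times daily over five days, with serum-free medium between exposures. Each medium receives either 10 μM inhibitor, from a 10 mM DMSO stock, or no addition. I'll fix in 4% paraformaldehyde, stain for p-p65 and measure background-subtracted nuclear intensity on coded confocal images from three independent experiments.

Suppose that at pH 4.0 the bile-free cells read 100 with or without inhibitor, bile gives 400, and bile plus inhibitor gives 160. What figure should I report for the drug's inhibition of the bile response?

Let's put the four readings on the board. Without inhibitor, bile takes us from 100 to 400, a response of 300. With inhibitor, it takes us from 100 to 160, a response of 60. All four groups share the acid exposure, medium changes and staining, so we need to ask what else differs between those two responses.

One difference is DMSO, which only the inhibitor groups receive. Diluting 10 mM to 10 μM gives us 0.1%. If that shifted basal p-p65 or the staining, we would expect the bile-free pair to separate, yet both read 100. That pair cannot strictly exclude a solvent effect confined to stimulated cells, which would not cancel on subtraction. But to explain our result, DMSO would have to remove most of a fourfold induction at a concentration that usually has little effect on NF-κB. Substantial suppression generally takes concentrations nearer a percent or more. Matching DMSO across the groups is easy and worth doing, but we should not expect it to move the figure much.

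We might also wonder whether repeated acid plus inhibitor leaves us with damaged cells that simply stain weakly. The unchanged bile-free reading at the same pH argues against a general loss of signal. We would need severe injury specific to the combination with bile, which should show up as cell loss or shrunken nuclei in the same images, and nothing given suggests it.

So we report 80% inhibition of the bile-induced increase in nuclear p-p65 at pH 4.0, calculated as (300 − 60)/300, for 10 μM BAY 11-7082 in 0.1% DMSO. The fall from 400 to 160 is a 60% reduction in total nuclear signal, but that includes the baseline that bile did not produce.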